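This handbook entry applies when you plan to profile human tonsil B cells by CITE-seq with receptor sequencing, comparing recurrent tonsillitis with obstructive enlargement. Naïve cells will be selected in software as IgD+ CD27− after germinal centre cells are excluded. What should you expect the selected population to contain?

1. Allow for memory cells. In blood CITE-seq they can be numerous here and vary with disease, although labs differ and fluorescence sorts appear cleaner. In tonsil, this is a risk to check.
2. Compare heavy-chain mutations and isotypes with memory controls in a few donors per group, because the gating markers cannot validate themselves.
3. Reserve additional CD20, CD21 and CD24 gates for demonstrated contamination. They cost cells, have only computational support and can leave confounding.
4. If contamination differs between groups, confirm findings in reclassified single cells.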